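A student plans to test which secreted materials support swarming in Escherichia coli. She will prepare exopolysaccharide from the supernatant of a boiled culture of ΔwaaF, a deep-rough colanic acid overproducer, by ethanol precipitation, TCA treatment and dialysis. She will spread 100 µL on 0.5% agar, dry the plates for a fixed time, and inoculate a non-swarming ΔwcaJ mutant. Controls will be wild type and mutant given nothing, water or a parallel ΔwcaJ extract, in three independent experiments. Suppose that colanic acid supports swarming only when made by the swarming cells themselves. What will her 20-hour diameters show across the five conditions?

The supposition rules out rescue by added colanic acid, so the question is whether anything else in the treatment would move the mutant. Boiling releases lipopolysaccharide, and some will probably survive precipitation, TCA and dialysis. To mislead her, though, it would have to improve wetting enough to replace the missing capsule polymer. That seems unlikely for poorly dispersible, deep-rough material spread thinly over a plate, particularly as the mutant already has its own lipopolysaccharide and still cannot swarm. The ΔwcaJ extract also checks for general carryover, although its lipopolysaccharide is not identical in structure or necessarily in amount.

The added liquid could encourage spreading too, but drying after application should remove most of that effect, and the water control would reveal any remainder.

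At 20 hours she should therefore see a large wild-type swarm and four similarly small mutant colonies close to the inoculation spot, whether given nothing, water, ΔwcaJ extract or ΔwaaF extract. The treated spots might be slightly wider from wetting, but the colanic acid extract should give no meaningful advantage over the water or mock extract.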